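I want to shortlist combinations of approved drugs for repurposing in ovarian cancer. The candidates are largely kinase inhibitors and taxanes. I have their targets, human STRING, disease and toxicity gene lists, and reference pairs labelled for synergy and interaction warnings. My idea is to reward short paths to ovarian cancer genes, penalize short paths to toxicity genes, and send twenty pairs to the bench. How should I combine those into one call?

**Best answer:** Build your scores from network propagation followed by enrichment, and keep distance as a benchmark. With these drug classes, synergistic unflagged pairs are closer than antagonistic flagged pairs to toxicity genes as well as disease genes in most cancers. Your penalty risks punishing the very pairs you want.

Enrichment mostly pulls the signals apart, with disease scores higher in the first group and general toxicity and liver injury scores higher in the second. Heart and nerve scores still run higher in the synergistic unflagged group, so inspect them individually.

1. Filter STRING to edges scoring above 400.
2. Pool both drugs' targets and use them to seed a random walk with restart probability 0.5.
3. Drop the seeds and sort the probabilities. Draw a line between the curve's ends and keep the genes ranked above the point farthest from it.
4. Run positive-tailed, preranked enrichment against separate disease and toxicity sets of 5–500 genes.
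5. Compare normalized scores between your ovarian reference groups in both directions.

For a single call, voting is an option, though it won't necessarily beat distance. Choose discriminating sets and cutoffs inside training folds. A disease set votes +1 at or above its cutoff and −1 below, and a toxicity set does the reverse. Average within each category, average the two results, and call positive pairs effective. Expect to lose about half of the synergistic pairs that carry warnings. Check ovarian performance specifically, because in a given cancer a classifier can miss every flagged pair.

The scores might reflect synergy or drug class more than harm. Before excluding anything as unsafe, test both methods on held-out flagged and unflagged pairs matched on those two properties. Add random targets of matching number and degree, unrelated gene sets, and toxicity sets with disease genes removed. Retain distance if it finds warnings reliably and enrichment is no better.

Choose your twenty after that comparison, and get measured toxicity data for any with persistent heart or nerve signals.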